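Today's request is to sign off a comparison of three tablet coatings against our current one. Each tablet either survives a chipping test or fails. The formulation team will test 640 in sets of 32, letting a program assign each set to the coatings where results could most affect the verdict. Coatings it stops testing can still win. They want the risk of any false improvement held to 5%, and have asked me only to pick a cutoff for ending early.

The cutoff has to come last. Even testing all 640 with the same verdict rule, this expected-loss allocation could exceed 5%. I suspect it would shelve a coating after a fluke streak and preserve that flattering score, but I can't prove it.

So I need simulations with four equally durable coatings. Provided the single-stage version leaves error headroom, I'll enable dropping, hold the total, and delay the first reassignment by 32 tablets at a time until familywise error passes. Then I can verify power, choose their cutoff and confirm with new random seeds.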